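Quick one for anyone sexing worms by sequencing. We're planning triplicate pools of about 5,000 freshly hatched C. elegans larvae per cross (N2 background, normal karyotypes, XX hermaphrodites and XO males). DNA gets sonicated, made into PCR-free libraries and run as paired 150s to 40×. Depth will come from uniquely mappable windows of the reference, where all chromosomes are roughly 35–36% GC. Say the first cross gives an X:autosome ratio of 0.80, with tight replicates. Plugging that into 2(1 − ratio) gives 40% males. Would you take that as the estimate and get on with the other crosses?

With a male fraction m, a pool carries an average of 2 − m X chromosomes for every two copies of each autosome. The depth ratio is then 1 − m/2, which rearranges to the proposed formula. Strictly, this measures the male share of the DNA. It equals the share of animals only if both sexes contribute about the same number of genomes each, and if X and autosomal sequence are read with equal efficiency.

Equal contribution would be doubtful in adults, where germline size, retained embryos and polyploid tissues differ between the sexes. Freshly hatched larvae of either sex have about 560 nuclei, including just two primordial germ cells. Germline expansion, intestinal endoreduplication and nearly all sex-specific divisions still lie ahead. Each larva therefore supplies almost the same amount of autosomal DNA. Little replication is under way at hatching, so differences in replication timing should not appreciably distort depth either.

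Equal recovery could fail through base composition, amplification or mapping. Here the chromosomes have nearly identical GC content, the libraries are PCR-free, and sonication introduces little sequence preference. Uniquely mappable windows remove most effects of unequal repeat content, while the N2 background minimises mismatch to the reference. Dosage compensation changes transcription from the X without changing its copy number, and the normal karyotypes exclude large duplications or aneuploidy as explanations.

As for precision, sampling 5,000 larvae at 40% males gives a standard error of about 0.7 percentage points per pool. At 40×, millions of fragments map to the X, so read-counting noise is smaller still. Tight replicates cannot exclude a shared bias, but turning a true 50% into an apparent 40% would require X depth to be inflated by nearly 7%, and the design offers no evident source for that. Nor is 40% biologically suspicious, since mated hermaphrodites can still produce self progeny, and a one-fifth share of those would give this value.

Take 40% males at hatching as the estimate and proceed with the other crosses.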